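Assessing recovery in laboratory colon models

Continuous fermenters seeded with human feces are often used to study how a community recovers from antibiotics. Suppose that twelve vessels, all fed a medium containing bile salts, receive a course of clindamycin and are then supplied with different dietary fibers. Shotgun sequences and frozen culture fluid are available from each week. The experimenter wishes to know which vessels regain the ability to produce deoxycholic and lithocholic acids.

Judge recovery by baiE, sought with a broad reference collection. That collection should hold the Bai proteins of Clostridium scindens, uncultured Oscillospiraceae, Dorea sp. AM58-8 and Eubacterium sp. c-25, along with decoy homologs. Breadth matters because the returning producer may be only distantly related to the familiar ones. Lenient matching is no substitute, as it also accepts genes resembling baiE from organisms without the full operon. Begin by accepting a gene when two independent fragments reach 80% identity over 30 residues.

A vessel is positive when baiG or baiI accompanies baiE, and negative when adequate sequencing reveals none of the three. Other patterns need inspection, with baiE breaking the tie, since the reaction can proceed without baiG or baiI.

A total of all bai hits can suggest recovery where none has occurred. Survivors of the antibiotic may carry relatives of baiA, baiB, baiCD, baiF and baiH, so even the complete set of five is weak evidence.

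Support for this approach is limited and comes from patients. Confirm it by assaying selected fluids for the two products. Free cholic acid shows only that bile salts were deconjugated.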